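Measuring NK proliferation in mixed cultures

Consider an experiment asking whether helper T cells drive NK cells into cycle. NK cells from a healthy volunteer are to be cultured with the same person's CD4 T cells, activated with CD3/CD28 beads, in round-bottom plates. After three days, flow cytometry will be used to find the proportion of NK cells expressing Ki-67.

The familiar CD3−CD56+ gate misses roughly 5–40% of the NK cells in such a culture. A fraction take up CD3 from the T cells during contact, and many also stain dimly for CD4, so genuine NK cells are rejected as T cells.

Identity should therefore be assigned before mixing. Incubate the NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and plate them with and without T cells. At harvest, score Ki-67 among all live, CFSE-positive singlets, including dye-diluted daughters, whatever their CD3 or CD4 staining.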